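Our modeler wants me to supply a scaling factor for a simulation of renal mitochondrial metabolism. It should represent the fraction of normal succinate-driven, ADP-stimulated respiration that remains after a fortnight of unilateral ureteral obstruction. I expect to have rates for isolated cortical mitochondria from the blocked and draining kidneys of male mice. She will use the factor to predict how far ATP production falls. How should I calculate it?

Everything she predicts will depend on what I call normal. Dividing the blocked kidney's rate by the draining kidney's looks natural, but the draining side runs at roughly half the sham rate in this assay. My factor would come out about twice as large as it should, and her simulation would understate the loss. Even a ratio of one wouldn't show that either side was healthy.

I therefore need sham-operated mice kept for the same fortnight, ideally sampled on the operated side. The factor is the mean obstructed rate divided by the mean sham rate. The draining kidney gets a separate factor with that same denominator.

I can't just halve all its parameters, either. Its respiration on pyruvate plus malate and its steady membrane potential look normal, so each input needs its own comparison with sham.

These numbers will describe isolated mitochondria. The deficit isn't established in intact tissue, and predictions at that level need their own check against shams. I'll request the extra mice and send her two sham-based factors with that limit stated.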